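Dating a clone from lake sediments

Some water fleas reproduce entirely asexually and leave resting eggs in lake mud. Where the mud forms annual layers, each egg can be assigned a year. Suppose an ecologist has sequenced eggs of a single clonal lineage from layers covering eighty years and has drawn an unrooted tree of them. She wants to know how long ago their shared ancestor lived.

A tree must have a root before it can be read as a history. The familiar shortcut tries candidate roots, keeps the one whose root-to-tip distances best track sampling year, and then dates the nodes. Both TreeTime and rtt followed by node.dating work this way.

Yet relatives share branches, so a chance excess of substitutions on one deep branch shifts many points together. The best line may belong to the wrong root, however impressive its R². As a rough guide, expect one such analysis in every three to five to fail model checks, even with a correct clock. This figure comes from idealised conditions and does not measure error in years.

The remedy is to make the root part of the dating problem. Give the unrooted tree and layer years to LSD, treedater or BactDating, and leave root search switched on. Under a correct model, these fits seldom fail. Then simulate substitutions along the dated branches and compare them with the real counts. Agreement is reassuring, although it cannot establish that the age is correct.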